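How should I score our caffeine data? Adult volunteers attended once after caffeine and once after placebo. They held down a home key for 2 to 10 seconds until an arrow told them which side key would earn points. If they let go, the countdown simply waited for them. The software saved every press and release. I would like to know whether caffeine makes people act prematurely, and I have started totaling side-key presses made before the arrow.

Your countdown waits, so volunteers can release, reconsider and press home again without touching a side key. Your totals miss those aborted responses. Count quick release-and-return events before the arrow, excluding key bounce, and make them a main outcome alongside early side presses. Convert both to per-trial rates, then compare caffeine with placebo within each person, separately for short and long holds. In rats, aborted responses are several times commoner and can expose otherwise hidden differences at long holds. People may differ, so check their frequency and report both rates.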